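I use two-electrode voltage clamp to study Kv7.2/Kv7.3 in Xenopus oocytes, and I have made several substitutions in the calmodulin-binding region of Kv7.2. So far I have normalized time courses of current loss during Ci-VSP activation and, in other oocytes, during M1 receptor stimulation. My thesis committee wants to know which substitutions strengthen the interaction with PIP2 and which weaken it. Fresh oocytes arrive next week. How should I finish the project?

Most people would read slow current loss as strong binding, but that holds only if channels equilibrate quickly with PIP2 or the substitution mainly changes unbinding. A mutant can resist both Ci-VSP and M1 stimulation and still require more PIP2. Slow exchange in both directions could fool the two assays alike, so use the new oocytes to find out what extra lipid does.

1. Inject each construct with and without cRNA for PIP5K, which synthesizes PIP2. Match channel cRNA amounts, subunit ratio, oocyte batch and incubation time, and include wild type.
2. Record at a saturating voltage, around +40 mV, and divide current by capacitance. Keep these absolute densities. Activation midpoints cannot replace them, because mutant and wild type may shift equally.
3. Compute F = mean density with PIP5K / mean density without it. An F above that of the matching wild-type heteromer suggests lower apparent affinity. Bootstrap the differences and call unresolved pairs ties.
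4. Measure surface expression and include a pore mutant as a control. The decisive pattern is a small basal current, despite normal surface levels, that catches up with wild type when both have PIP5K. List partial rescues separately, since very weak binding or faulty conduction, coupling or trafficking could explain them.
5. In separate Ci-VSP oocytes, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds, extending this until recovery levels off. Take half-times for decay and recovery.
6. Read large F with fast decay as lower apparent affinity, and small F with healthy basal current and slow decay as higher. Large F with slow decay and recovery suggests a greater requirement with altered kinetics. Do not derive a dissociation constant from the rates.

Evidence for that last pattern comes from a single residue, and its mechanism is unproven. Rescue also mixes binding with gating, so test your central claims by titrating diC8-PIP2 onto inside-out macropatches.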